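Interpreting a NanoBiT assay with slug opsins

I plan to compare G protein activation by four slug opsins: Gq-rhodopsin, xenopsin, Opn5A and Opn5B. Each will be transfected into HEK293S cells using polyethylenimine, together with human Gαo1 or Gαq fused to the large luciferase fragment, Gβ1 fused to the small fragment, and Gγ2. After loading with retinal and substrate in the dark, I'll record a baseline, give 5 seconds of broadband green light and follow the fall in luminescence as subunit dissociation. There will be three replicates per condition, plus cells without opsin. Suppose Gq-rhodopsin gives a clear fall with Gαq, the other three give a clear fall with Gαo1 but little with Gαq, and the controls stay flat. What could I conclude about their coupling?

Let's follow the signal from the opsin to the luminometer. First, each opsin has to fold, reach the membrane, bind retinal and absorb green light. Protein could be left in the endoplasmic reticulum, remain without chromophore or absorb the flash poorly. Those losses could differ greatly between opsins, so we cannot rank their intrinsic efficiencies by amplitude. However, each gives a clear response with one reporter, and the same losses should apply to both reporters, so the comparison within an opsin survives.

Next, the active opsin meets a G protein. Could any opsin activate abundant Go, whatever its natural partner? Go is a fairly permissive partner, and overexpression can reveal weak coupling. To reverse our reading, though, these three opsins would have to prefer Gq while barely activating a Gq reporter that responds clearly to an opsin from the same animal. That is unlikely in these cells. We should also look at Gq-rhodopsin with Go: a flat trace would argue directly against indiscriminate activation, while a fall would show that it can use both. Neither would erase the other three opsins' preference.

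Finally, the subunits separate and luminescence falls. Some activation goes to unlabelled endogenous G proteins, and some subunits reassociate, but both mainly shrink the response. Substrate decay or a direct effect of the flash could mimic dissociation, but would also appear in the cells without opsin, which stay flat.

We can therefore conclude that all four form light-responsive pigments, that Gq-rhodopsin activates Gq, and that xenopsin, Opn5A and Opn5B preferentially activate Go over Gq in this assay. That describes coupling to the two human subunits tested. It does not exclude Gi, Gs or weak Gq coupling, and naming their partners in the slug would need evidence such as co-expression and activation of the slug's own G proteins.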